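Comparative neutralization attributes an infection to the virus that a serum neutralizes best, but one reference strain can badly misrepresent its species. Sera from sheep infected with the Italian ovine pestivirus, a relative of classical swine fever virus (CSFV), neutralize genotype 2 CSFV strongly, with titers typically in the thousands. Titers against genotype 1 strains such as Alfort/187 are typically in the tens, and generally below those against border disease virus (BDV). A routine panel that represents CSFV with genotype 1 alone therefore hides the relationship and tends to point toward BDV. Variation in the E2 surface glycoprotein is a possible reason, although these genotype 2 strains may simply be easier for any pestivirus antiserum to neutralize.

1. Include genotype 2 CSFV in the first round, alongside genotype 1, BDV and bovine viral diarrhea virus (BVDV). Diepholz and Catalonia01 both work. Add the ovine pestivirus itself if you can obtain it. Do not reserve these strains for sera with high genotype 1 titers, because that would skip the very animals you need to find. Live CSFV requires an authorized laboratory.

2. Titrate to endpoint and read the two genotypes separately. Suspect a CSFV-related infection when titers against genotype 2 or the ovine virus stand well above those against BDV and BVDV.

3. Treat the wider panel as a partial fix, since it does not reliably distinguish the ovine virus from CSFV. Genotype 2 titers can match or exceed those against the infecting virus. The sera also test positive in a CSFV E2 antibody ELISA, as do placentas and fetal tissues in a CSFV RT-qPCR. An RT-qPCR specific for the ovine virus identifies it in those tissues. Refer CSFV-like results to the veterinary authority to exclude CSFV.

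4. To check earlier BDV calls, titrate several of those sera and a control serum from a sequence-confirmed BDV infection against genotype 2 CSFV and BDV at matched virus doses. A clear preference for genotype 2 in your sera, but not in the control, suggests mistyping.

This pattern holds for pregnant ewes about six weeks after experimental infection with one isolate, tested against subgenotype 2.3 strains. It isn't established for older or mixed infections, other genotype 2 subgenotypes or other CSFV-related viruses, nor is the wider panel's specificity in true BDV or BVDV infections. A narrow panel is fine for following antibodies to an already identified virus, provided it includes that virus. When the infecting pestivirus in sheep is unknown, include genotype 2 CSFV from the start, and do not report BDV merely because it outranks a genotype 1 strain.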